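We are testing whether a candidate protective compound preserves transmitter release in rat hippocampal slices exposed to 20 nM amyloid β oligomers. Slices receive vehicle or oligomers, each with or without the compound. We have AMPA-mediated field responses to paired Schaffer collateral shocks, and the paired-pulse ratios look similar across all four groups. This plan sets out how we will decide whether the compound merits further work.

The primary outcome will be the stimulus-evoked FM1-43 unloading rate, which does not depend on postsynaptic receptors. We will establish whether oligomers change it, then test the oligomer-by-compound interaction. Tests will be two-sided, since low doses can raise release and higher doses can lower it.

Similar ratios cannot establish that release was preserved. Oligomers might desensitize resting AMPA receptors, lifting the ratio and concealing extra release. This explanation is unreplicated, and laboratories disagree about whether desensitization normally lowers the ratio, so we will check it in our rats.

For supporting evidence, all groups will receive 100 µM cyclothiazide to block desensitization, with matched solvent and timing. Time-matched slices without it will separate its own effects from drift. After at least 10 minutes, we will record pairs at 25 and 50 ms, apply treatments, and repeat 30 minutes later. Each ratio will be mean second slope divided by mean first slope. A falling ratio with a growing first response will support increased release.

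Where the measures conflict, imaging will guide our decision.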